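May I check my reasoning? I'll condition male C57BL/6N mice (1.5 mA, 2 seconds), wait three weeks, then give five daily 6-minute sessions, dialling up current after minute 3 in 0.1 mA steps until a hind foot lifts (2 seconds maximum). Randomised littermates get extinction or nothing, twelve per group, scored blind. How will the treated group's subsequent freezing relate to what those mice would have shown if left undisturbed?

The outcome depends on the balance between fear reduction during exposure and reinforcement by the new shocks. A foot lift probably occurs at roughly 0.1 to 0.3 mA, about a fifth or less of the conditioning current. Across five sessions, each mouse receives 30 minutes in the context and at most about 10 seconds of weak current. Meanwhile, fear from a 1.5 mA shock should remain high in undisturbed mice, with little forgetting over the extra five days.

The main risk is that weak shocks act as reminders and maintain or strengthen fear, since previously shocked mice can be sensitised. To cancel the effect of exposure, however, a barely reactive current would need to sustain about as much fear as the original shock. Currents near threshold usually support little conditioning, and an outcome much milder than predicted favours downward revision of the memory. Some slowing of extinction is plausible, but complete cancellation is less likely. The three-week-old memory may also change slowly, although five sessions give repeated opportunities.

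Manual adjustment could matter if freezing suppresses the foot lift and the most fearful mice consequently receive more current. An overshoot of one or two steps would still leave them at roughly 0.3 to 0.5 mA, well below the original shock, though enough to blunt the benefit in some animals. Recording final currents will reveal this. It does not confound the group comparison, because all groups receive the same conditioning and titration is part of the randomised treatment.

The treated mice should therefore freeze less than they would have if left undisturbed, and the untreated littermates provide a valid estimate of that difference when tested at the same time without shock. The reduction will probably be partial. Whether the weak shocks add anything beyond context exposure must come from the comparison with the extinction group.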